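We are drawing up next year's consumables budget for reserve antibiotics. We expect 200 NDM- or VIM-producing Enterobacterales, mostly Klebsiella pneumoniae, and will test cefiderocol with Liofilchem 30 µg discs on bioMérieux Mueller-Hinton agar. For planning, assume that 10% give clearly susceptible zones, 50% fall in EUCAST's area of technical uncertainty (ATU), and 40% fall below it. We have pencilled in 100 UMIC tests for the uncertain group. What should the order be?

Each of N isolates lands in one of three zone groups. Call the fractions s for clearly susceptible, a for the ATU and b for below it.

Clearly susceptible zones agree with microdilution. With your organisms and materials, about nine tenths of ATU isolates and three quarters of those below it test susceptible by the kit. The expected susceptible fraction is therefore roughly s + 0.9a + 0.75b.

Retesting only the ATU yields s + 0.9a. The missing term, 0.75b, is about 30 percentage points here, or 60 isolates called resistant that the kit would call susceptible.

The disc cannot tell you which 60 they are, so both groups need iron-depleted microdilution before reporting:

Tests required = N(a + b) = 200 × 0.9 = 180.

If a disc test costs d and an MIC costs m, screening costs N[d + (1 − s)m], against Nm for direct MICs. It saves money only when d < sm, meaning that a disc test must cost under a tenth of an MIC.

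Order 180 tests if that holds, or 200 and skip the discs if it doesn't, plus extras for controls and repeats.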